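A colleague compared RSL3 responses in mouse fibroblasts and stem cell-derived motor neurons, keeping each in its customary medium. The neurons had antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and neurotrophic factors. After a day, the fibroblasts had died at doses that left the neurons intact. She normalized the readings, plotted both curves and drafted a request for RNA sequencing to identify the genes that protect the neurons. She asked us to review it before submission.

The sequencing should wait, because the resistance it would explain may come from the medium. Choosing antioxidant-free B27 was sensible, but the neurons still had β-mercaptoethanol (BME). That thiol is known for bypassing cystine transport, yet it can also protect against direct GPX4 inhibition. Sequencing two such different cell types would yield plausible candidate genes whether or not the resistance was real.

She should first divide one neuronal differentiation between media with and without BME, keeping density and other supplements equal. Reports of protection are inconsistent, so she needs her own comparison. The BME-free wells require a full medium change and drug prepared without BME, and their vehicle controls must stay healthy. She should then apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours, normalize each arm to its own vehicle and blank, and confirm rescue with 1 µM liproxstatin-1.

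If withdrawal erases the gap between the cell types, the proposal loses its premise. If resistance persists under comparable treatment conditions, a search for protective genes becomes reasonable.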